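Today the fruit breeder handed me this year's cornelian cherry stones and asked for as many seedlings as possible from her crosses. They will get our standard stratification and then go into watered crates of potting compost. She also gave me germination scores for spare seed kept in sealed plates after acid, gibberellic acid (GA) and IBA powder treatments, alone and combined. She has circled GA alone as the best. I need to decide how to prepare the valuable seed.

What her circle tells me is what works when the chemicals stay put. Crates drain, so GA might wash off before enough gets through an intact stone. Powder that encourages mold in a wet plate might also be harmless in compost. Those explanations are guesses, and I know of no evidence for this species, but the order can flip for stony seed. I should therefore try the complete combination in crates before risking the crosses.

Using spare stones, I'll find a safe acid time and borrow the hormone doses from her plates. I need six lots of around 70: nothing, acid, GA, IBA, acid with GA, and everything together. The last two will show whether IBA earns its place.

Acid goes first so it cannot destroy the hormones, followed by neutralizing, rinsing and drying. Next come the GA soak and another drying. IBA goes on at the end, where no soak can remove it.

All lots get our usual stratification, compost and watering. I'll follow emergence until it levels off, two months at minimum, and let a binomial comparison of living seedlings per stone sown decide.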